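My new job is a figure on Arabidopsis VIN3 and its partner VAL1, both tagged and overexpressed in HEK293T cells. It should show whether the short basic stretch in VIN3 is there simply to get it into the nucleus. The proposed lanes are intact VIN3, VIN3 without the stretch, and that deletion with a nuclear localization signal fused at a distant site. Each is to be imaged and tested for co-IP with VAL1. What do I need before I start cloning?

Those lanes would lead me to the wrong caption. For this pair in these cells, the fused signal restores both nuclear location and co-IP, making the stretch look like a mere address. Yet changing one residue of the native stretch can strip away most or all co-IP with VIN3 still nuclear.

So the lanes that matter are point mutants carrying no extra signal. I'll alter the third residue of the four-residue core, because importin depends on it least. I'll use alanine, plus the corresponding residue from a nuclear paralog that associates poorly with VAL1. Each mutant must be nuclear under the microscope, or I'll pick another replacement. Then I'll run them with the three proposed constructs and a tag-only control, keeping inputs equal.

Loss of VAL1 from a well-expressed nuclear mutant means that reaching the nucleus isn't enough. Normal recovery wouldn't clear the motif, as its other residues might still contribute. Claiming direct contact would take purified proteins, tested with and without importins. I'm adding the mutants and keeping "import only" out of the caption.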